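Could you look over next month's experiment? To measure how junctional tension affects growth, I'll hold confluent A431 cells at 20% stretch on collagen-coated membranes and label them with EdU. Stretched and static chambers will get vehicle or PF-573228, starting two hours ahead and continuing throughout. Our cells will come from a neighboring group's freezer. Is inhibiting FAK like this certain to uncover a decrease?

No. It can expose a junction-dependent decrease in A431 that stretch alone misses, but outcomes vary from lab to lab, and your paired design is how to check this stock. Verify that the drug stops the stretch-induced rise in FAK Tyr925 phosphorylation, then calculate stretched over static labeling for each treatment. Similar ratios despite blockade mean that it reveals nothing extra, while peeling sheets or almost unlabeled static controls make the run inconclusive. If the inhibitor ratio is lower, confirm with another means of blocking FAK, and repeat the inhibited pairs with α-catenin and control knockdowns.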